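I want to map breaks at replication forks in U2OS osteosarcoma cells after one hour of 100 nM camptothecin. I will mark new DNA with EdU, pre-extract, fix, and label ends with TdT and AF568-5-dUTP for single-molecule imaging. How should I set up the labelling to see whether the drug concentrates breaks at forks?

The usual first move is to pick whichever reaction gives the most clusters. Shorter incubations or more natural dNTPs reportedly give fewer in fixed human cells, yet those lost signals are not proven breaks, and might include ordinary fork ends.

Begin with 50 µM dye-dUTP and 10 µM total dNTPs, for 12 hours at 37 °C. Compare one-hour and 100 µM dNTP variants on drug-treated and untreated coverslips, with no-TdT controls for both durations. Keeping thresholds constant, take the biggest treated-minus-untreated gain with little no-TdT signal, and report EdU overlap relative to untreated cells.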